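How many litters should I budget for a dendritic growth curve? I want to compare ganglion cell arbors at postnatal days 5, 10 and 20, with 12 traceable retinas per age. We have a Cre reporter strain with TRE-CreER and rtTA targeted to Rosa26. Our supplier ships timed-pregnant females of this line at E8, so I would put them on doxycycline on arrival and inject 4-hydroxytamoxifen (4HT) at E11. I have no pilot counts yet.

Arrange for doxycycline to begin at E2–E4, either by breeding in house or by having the supplier start it from the plug date. Females arriving untreated at E8 have missed the window. The Tet promoter can lose inducibility while idle, probably through epigenetic silencing, and neither extra 4HT nor extra litters will reliably supply your growth curve.

For a pilot, give 1 mg/mL in drinking water from E3 until E12. Inject 4HT once, intraperitoneally, at E11, varying only that dose. Include dams on doxycycline alone for background, plus positive controls that get 4HT after doxycycline from conception. This recipe is not a proven optimum, and reporters differ greatly in sensitivity, so let your own counts decide.

Then calculate p, the fraction of retinas with traceable arbors, and collect at least 36/p retinas. Allow for about a third being blank and some being crowded. At p = 0.5, that means 72 retinas, or 36 pups of the right genotype. Divide by your usual number of such pups per litter, and spread each age across several litters.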